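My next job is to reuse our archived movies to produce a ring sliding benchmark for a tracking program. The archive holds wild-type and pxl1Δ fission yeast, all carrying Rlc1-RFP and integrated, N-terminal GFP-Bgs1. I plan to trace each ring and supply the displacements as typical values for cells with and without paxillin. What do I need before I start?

I need a mutant with untagged Bgs1. GFP-Bgs1 partly suppresses pxl1Δ sliding and septation defects, and its presence in the controls won't undo that. I can still trace these rings to test the software, but I should label the displacements as coming from the GFP-Bgs1 background and most likely too small to represent paxillin loss. For typical values, I'll film both genotypes with Rlc1-RFP and ordinary Bgs1, measuring each ring's travel until the septum appears. Those new movies will set the benchmark for defect size.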